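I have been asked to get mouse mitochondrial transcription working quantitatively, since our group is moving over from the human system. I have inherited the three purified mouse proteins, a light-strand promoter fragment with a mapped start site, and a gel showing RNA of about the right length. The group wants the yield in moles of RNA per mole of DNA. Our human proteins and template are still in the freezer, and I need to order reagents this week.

My first job is to validate a short end-labeled primer, because a bad one would make the promoter seem feeble. For the human control, I will use the +1 to +3 RNA trimer with its label on the 5′ phosphate. That one works despite being a single base repeated. The dinucleotide slips or stalls after adding +4 early, and shifting the trimer to +2 through +4 for an anchor gives poor priming.

So I cannot choose by base pairing alone. Nor can I assume that a qualitative human result holds for mouse. The mouse +1 to +3 trimer is my leading candidate, but I will test the other two designs beside it.

I will offer single nucleotides separately, watching for ladders at any repeat and for clean addition of the correct next base. Then I need full-length RNA with all four unlabeled NTPs, since one addition could be a dead end.

Once primer is saturating and TFAM is titrated, I will sample in the linear phase. Run-off counts over whole-lane counts, leftover primer included, times the primer-to-template molar ratio gives primed transcripts per template.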